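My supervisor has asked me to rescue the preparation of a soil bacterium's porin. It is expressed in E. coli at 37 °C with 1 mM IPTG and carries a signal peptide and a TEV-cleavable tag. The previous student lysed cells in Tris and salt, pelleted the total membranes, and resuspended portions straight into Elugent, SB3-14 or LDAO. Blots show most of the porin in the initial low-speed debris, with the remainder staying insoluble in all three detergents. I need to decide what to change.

The usual first move is to slow expression down, on the view that the protein is aggregating before it can fold into the outer membrane. Is there any reason to distrust that reading here?

There would be if the membranes had been washed with sarkosyl. That pretreatment can leave a recombinant porin insoluble in otherwise effective detergents, and I would then try untreated total membranes before blaming folding. But these membranes went straight from plain buffer into the extraction detergents. They never met sarkosyl, so it cannot explain the failure. The heavy signal in the low-speed pellet also fits inclusion bodies, provided lysis was complete.

I will therefore go ahead as usual. I will confirm cell breakage, then grow small cultures induced at 18 to 25 °C with less IPTG. For each, I will blot equivalent amounts of debris, membrane extract and residual pellet. If extractable protein appears, I will purify it and examine its oligomeric state and its mobility with and without boiling. If none does, I will try another signal peptide or refolding from inclusion bodies.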